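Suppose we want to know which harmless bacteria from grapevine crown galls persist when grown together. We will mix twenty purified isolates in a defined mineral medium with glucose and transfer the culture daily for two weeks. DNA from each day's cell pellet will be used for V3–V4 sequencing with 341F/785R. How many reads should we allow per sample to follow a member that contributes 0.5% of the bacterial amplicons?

Start with where a read comes from. PCR copies the small-subunit rRNA genes that the primers recognize, and the sequencer samples those copies. Call the amounts of bacterial, chloroplast and plant mitochondrial product B, C and M. The bacterial fraction is

f = B / (B + C + M).

With N usable reads, a member contributing a fraction p of bacterial amplicons receives, on average,

n = N × f × p.

In DNA from grapevine gall tissue, C dominates and f is tiny. There, a reverse primer with a 3′-terminal chloroplast mismatch nearly eliminates C while leaving M. Proofreading can remove such mismatches, so one would use Taq or a phosphorothioate bond between the last two bases, precautions established on other templates. Results differ between labs, so one would also run a pilot.

Here, however, the DNA comes from purified isolates in defined medium. There are no plant cells, so C and M are zero and f is 1. A mismatch primer cannot raise that fraction and could narrow coverage. The ordinary procedure follows.

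1. Check that 341F/785R matches the isolates' 16S genes and that their V3–V4 regions can be told apart.

2. Extract all pellets alike and amplify them under the same conditions, including a blank and the starting mixture.

3. Choose the count you need. Sampling error relative to the count is about 1/√n, so 100 reads gives roughly 10%, before variation from extraction and PCR.

4. Solve for depth: N = n / (f × p) = 100 / (1 × 0.005) = 20,000 usable reads.

5. Add your normal allowance for quality filtering and uneven pooling. After sequencing, denoise, assign variants to isolates and plot their proportions by day.

Keep the standard primers and aim for 20,000 usable reads per pellet.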